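Dear student,

Whenever we keep only part of a specimen, we risk sorting our targets by where they sit.

Skinning a red deer separates two kinds of parasitic worm. The nodules of one come away with the hide, while those of the other mostly remain on the carcass. Inspect only hides and you may miss a species.

Likewise, adrenal tumour cells plated in a dome of gel migrate out and form organoids beyond its edge. Someone who harvests just the dome leaves those behind and underrates the culture. Each collection looks complete to the collector.

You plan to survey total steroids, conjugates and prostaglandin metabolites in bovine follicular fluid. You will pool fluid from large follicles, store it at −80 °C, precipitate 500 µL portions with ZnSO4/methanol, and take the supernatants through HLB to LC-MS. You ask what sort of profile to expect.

Your supernatant is the hide or the dome, and your protein pellet is the place nobody searches. Follicular fluid is rich in albumin, which binds steroids, so I suspect weakened signals and a profile tilted toward loosely bound compounds. You could mistake that tilt for ovarian biology.

Unlike a carcass, a pellet can't simply be inspected, so try releasing its contents before it forms. In plasma, proteinase K improves recovery, probably in just that way, whereas phosphoric acid can worsen it. Your fluid needs its own check. Digest aliquots for 15 minutes at 37 °C with 0.4 mg/mL enzyme and 5 mM CaCl2, precipitate, and load onto HLB at 25% methanol. If I'm right, their raw endogenous peaks should exceed those of undigested aliquots, and you should digest throughout.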